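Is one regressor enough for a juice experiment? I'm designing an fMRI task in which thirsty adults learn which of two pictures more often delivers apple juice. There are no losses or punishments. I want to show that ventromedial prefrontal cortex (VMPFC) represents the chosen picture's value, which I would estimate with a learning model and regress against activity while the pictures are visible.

Collect confidence ratings too, between choice and feedback. In young adults learning from monetary gains and losses, such ratings predict VMPFC viewing activity better than fitted value. That isn't established for reward-only tasks, but if it carries over, your regressor would take credit for variation that confidence explains better.

In a pilot, z-score both within participant and run, and inspect their collinearity. Fit value with and without confidence on one viewing regressor, orthogonalisation off, in an independent VMPFC mask. Claim juice value beyond confidence only if value survives the joint fit.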